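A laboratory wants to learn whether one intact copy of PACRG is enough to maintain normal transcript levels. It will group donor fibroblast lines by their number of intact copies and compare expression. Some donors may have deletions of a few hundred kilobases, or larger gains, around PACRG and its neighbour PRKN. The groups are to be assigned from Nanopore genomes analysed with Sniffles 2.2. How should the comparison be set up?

Assign the expression groups only after calling variants under two settings and reconciling the calls with read depth. In neighbouring PRKN, default Sniffles can report one large deletion while its coverage filter eliminates a larger one on the other allele. Should that happen in PACRG, a line with no intact copy would enter the one-copy group and could make a single copy seem inadequate.

1. Process a sample with a known large variant, preferably in this region. Settings that work for PRKN will not necessarily carry over to PACRG.
2. Run Sniffles on each alignment with the defaults, then again with `--long-del-coverage 1.5 --long-dup-coverage 1.1`. This is the change that recovers the lost PRKN deletion. Include every line, since a correct call near 100 kb does not define a safe size range.
3. Check each additional call for a matching depth change and reads crossing its junction. Looser filtering could let false calls in.
4. Plot depth across both genes and far enough into the flanks to reach diploid sequence. Divide by that baseline. Values around 0.5, 1.5 and 2 indicate a heterozygous deletion, a duplication and a triplication.
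5. Compare both call sets with the plot, and examine the boundaries in IGV. An overlapping call that is much too large does not explain a shift.
6. Confirm unmatched shifts by MLPA or optical genome mapping. Choose mapping for gains, since at SNCA it finds large ones that Sniffles still misses after tuning and NGMLR realignment. Choose it also when two deletions need phasing, as MLPA measures dosage without assigning alleles.

Once all clear shifts are explained, count the intact copies and compare transcript levels. A line supported only by a single default deletion call stays out of the one-copy group until these checks are complete.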